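In Martini 2, biasing calcium out of a lipopolysaccharide (LPS) membrane patch freezes the surrounding ions, core sugars and water. This happens without peptide, and adding polymyxin brings it on at milder depletion. Umbrella windows at equal calcium density can therefore represent different physical states, which overlap and convergence checks do not test.

Expect polymyxin to make the Martini 2 free-energy profile roughly twice as stiff, with higher loadings stiffening it more. Your best bet is to avoid reading this as evidence that polymyxin makes calcium harder to displace. In atomistic simulations, expect no freezing and a slight softening, around 15% with one peptide. This is not a like-for-like comparison, because resolution and parameters could each contribute. Shorter atomistic runs are an unlikely explanation, since the freezing appears early.

Freezing is the likely reason for the stiffening, although Martini 2's calcium, electrostatics or peptide parameters could stiffen the profile directly. The freezing itself may be an artifact of the ion parameters or may reflect real LPS ordering.

Express calcium density as ξ = N/(πr²), where N is a smoothly switched calcium count in a membrane-spanning cylinder of radius r = 1.2 nm. Near each minimum, fit F = k(ξ − ξ₀)² + c, where ξ₀ is the preferred density and k is the stiffness.

Anyone comparing such profiles should plot the mean lipid A phosphate fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩, against ξ for every window and loading, using the unbiased, peptide-free membrane as a baseline. In the fitted windows and any with low RMSF, map headgroup-region water density averaged over equal intervals, such as the final microsecond, and look for the sharp spots that frozen beads leave.

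If the fitted windows keep baseline mobility at every loading, freezing is unlikely to explain a stiffness difference, and the usual comparison stands within the model. Otherwise, the comparison is confounded. The first thing to try is refitting over a range where every loading stays mobile, though that range may not exist or change the answer. Atomistic runs with and without peptide are a workable but costly cross-check, which reveals disagreement without settling which model is right.

The freezing is known to occur in a Martini 2 Ra-LPS/POPE membrane with up to five colistins, and the softening in its CHARMM36 counterpart with one. Check before relying on other compositions, peptides or force fields, including Martini 3.

By default, screen every window for freezing before comparing profiles, and report comparisons involving frozen windows as confounded. Confirm the direction in another force field before claiming that polymyxin helps or hinders calcium displacement.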